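An excited molecule can linger for picoseconds in a state that leaves no trace in a photoelectron experiment. The instrument detects states by knocking out an electron with light, and this one possibly needs more energy than the pulse delivers. The molecule seems to skip a step.

A database search can similarly overlook the gene ail in Yersinia enterocolitica genomes that carry it, probably because the stored version is too different. The mechanisms are unrelated, but both methods respond to only some forms of their target and return nothing for the others.

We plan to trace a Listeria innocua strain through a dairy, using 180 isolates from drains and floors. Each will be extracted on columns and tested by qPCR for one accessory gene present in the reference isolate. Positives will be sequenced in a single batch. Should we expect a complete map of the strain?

The map will depend on a single feature being present in every member. Like the pulse and the stored sequence, the primers determine what can be seen, and an isolate without their gene would vanish as the hidden state does. The strain would appear to occupy too few sites. A stronger pulse may reveal a state, but no adjustment amplifies a deleted gene.

In L. monocytogenes, lmo1118, the marker for clonal complex 9, can be present in one isolate and absent from near-identical members of its clone. An amplifying reference therefore cannot justify discarding negatives. For this L. innocua gene, loss is only a suspicion, which the following procedure tests.

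1. Set cycle threshold cutoffs locally, using known positives and negatives at similar DNA concentrations.
2. Keep target positives, and test negatives for the dairy's other lineages, commonest first.
3. Exclude only isolates clearly assigned elsewhere.
4. Confirm the species of the unassigned isolates, and sequence them alongside the candidates.
5. Call matches by genome-wide distance, and search the reads of any qPCR-negative match for the gene.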